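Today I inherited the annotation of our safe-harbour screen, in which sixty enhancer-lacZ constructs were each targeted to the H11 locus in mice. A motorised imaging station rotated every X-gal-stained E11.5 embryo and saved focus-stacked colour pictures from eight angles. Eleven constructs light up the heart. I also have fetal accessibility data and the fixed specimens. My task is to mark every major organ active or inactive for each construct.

Eight angles still give me only outside views. The liver's redness and position below the heart probably hide stain whatever the camera or insertion site, so "inactive" there needs sections. I'll start with the eleven heart positives, obvious ones included, plus anything accessible in fetal liver. I must request xylene-free processing, or the blue may dissolve. On 5 µm sections I'll check that known staining survived, then inspect liver cells, erythroblasts too. With targeted insertion, two independent embryos must agree. Uncut liver negatives get "not detected in whole mount".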